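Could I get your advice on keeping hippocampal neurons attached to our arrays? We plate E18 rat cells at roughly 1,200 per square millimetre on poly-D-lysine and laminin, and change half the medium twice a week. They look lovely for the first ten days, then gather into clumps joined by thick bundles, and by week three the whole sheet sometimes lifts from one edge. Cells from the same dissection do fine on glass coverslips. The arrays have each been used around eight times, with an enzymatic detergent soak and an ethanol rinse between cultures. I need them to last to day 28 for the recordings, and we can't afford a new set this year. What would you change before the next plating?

My best bet is that the coating is failing on the reused surface, through detergent residue or loss of wettability. As the bundles develop tension, they pull the sheet off. I'd restore the surface and switch to polyethyleneimine (PEI).

1. Clean thoroughly. After the detergent, rinse repeatedly and soak overnight in ultrapure water, since ethanol won't reliably remove residue.
2. Make the surface hydrophilic. If water beads on a dry array, use air or oxygen plasma for 30 to 60 seconds just before coating, provided the manufacturer allows it. Without plasma, try an overnight soak in serum-containing medium and rinse well.
3. Apply 0.05 to 0.1% PEI in borate buffer, pH 8.4, for an hour. Rinse four times with sterile water, because free PEI is toxic, and air dry. Add laminin at 20 µg/ml for an hour at 37°C and plate without letting it dry.
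4. Reduce density to about 700 to 900 cells per square millimetre to ease the tension. Coat well beyond the seeded area so that the edge has something to grip.
5. Feed gently with warm medium against the wall, never exposing the cells, and limit evaporation with membrane lids.

If you can spare the arrays, compare your current protocol, restored surfaces with poly-D-lysine, and restored surfaces with PEI, keeping density equal. Clumping by day 14 should give you an early readout. If you only have one shot, make all the changes together.

Should clumping persist, try adding laminin at 1 µg/ml to the feed weekly. If a thick glial carpet is what lifts, 1 to 2 µM AraC around days 3 to 5 can help, but use it across all groups because it can alter activity. Track arrays individually, and reserve repeat offenders for short experiments.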